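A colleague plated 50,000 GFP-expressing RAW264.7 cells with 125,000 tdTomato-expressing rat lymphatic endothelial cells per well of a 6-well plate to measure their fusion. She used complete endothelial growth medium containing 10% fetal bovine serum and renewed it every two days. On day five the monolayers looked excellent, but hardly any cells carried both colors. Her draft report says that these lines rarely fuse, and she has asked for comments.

The seeding is sensible, but the conclusion is premature because the cells never left serum. These co-cultures produce few hybrids in serum-rich DMEM. The effect of complete endothelial medium has not been established, but her regular feeding probably suppressed fusion in the same way.

She should repeat the plating in DMEM with 5% serum and, next morning, rinse three times with calcium- and magnesium-free DPBS. The cells should then spend five days in low-glucose DMEM containing 10 mg/mL low-endotoxin, fatty-acid-free bovine serum albumin, with no serum or endothelial supplements. That change can lift double-positives from near background to something approaching a third of the tdTomato population. Adding lipopolysaccharide is unnecessary. Parallel wells in her original medium and in DMEM with 10% serum will show how much the feeding mattered.

Among live singlets, she should report double-positives as a percentage of all tdTomato-positive cells. Because macrophages eat dying neighbors, she also needs viability counts from starved monocultures and images showing shared cytoplasmic labels around multiple intact nuclei.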